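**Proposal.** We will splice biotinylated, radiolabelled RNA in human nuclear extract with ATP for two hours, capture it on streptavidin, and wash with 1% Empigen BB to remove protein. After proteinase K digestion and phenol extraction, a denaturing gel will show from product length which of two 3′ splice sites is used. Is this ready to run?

**Review.** A detergent is being trusted to clear material away, and sturdy assemblies can outlast such treatment. Vesicle preparations treated with Triton, for instance, can still give cells fluorescent spots, for unknown reasons.

Something probably will remain here. Once MAGOH–Y14 locks eIF4A3 around RNA, the complex withstands 1% Empigen without crosslinking, unlike eIF4A3 loosely attached to spliceosomes. That would matter if you were measuring bound protein or needed bare RNA on the beads.

However, you capture the RNA by its own biotin, remove protein afterwards, and read only length. A clamp that survives the wash cannot change where the exons were joined. Run the protocol as written.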